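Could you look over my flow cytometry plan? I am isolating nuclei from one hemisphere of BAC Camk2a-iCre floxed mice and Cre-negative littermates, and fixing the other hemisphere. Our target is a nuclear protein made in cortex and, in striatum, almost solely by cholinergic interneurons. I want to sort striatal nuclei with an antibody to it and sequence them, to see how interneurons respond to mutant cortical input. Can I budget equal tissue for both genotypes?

No. If your allele deletes efficiently, expect 80–90% fewer events in the knockout gate. Your driver recombines in something like 80% of these interneurons as well as in projection neurons. You would mainly be sequencing the minority that escaped.

1. Co-stain fixed control hemispheres for your protein and choline acetyltransferase (ChAT) to find f, the proportion of positive cells that are cholinergic.
2. Find r, the proportion of ChAT cells labeled in a reporter cross. My estimate comes from scant evidence in young rostral dorsal striatum, so check your own region and age.
3. Run a pilot, expressing positive events per total nuclei. The knockout-to-control ratio should be near 1 − f × r once residual protein clears.
4. Compare ChAT cell density in the fixed hemispheres. If it is preserved, the missing events represent surviving cells without the antigen.
5. Sort on an independent, validated cholinergic nuclear marker.

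Even then, expression changes could reflect deletion within the interneurons. To isolate their response to cortical input, use viral Cre confined to cortex.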